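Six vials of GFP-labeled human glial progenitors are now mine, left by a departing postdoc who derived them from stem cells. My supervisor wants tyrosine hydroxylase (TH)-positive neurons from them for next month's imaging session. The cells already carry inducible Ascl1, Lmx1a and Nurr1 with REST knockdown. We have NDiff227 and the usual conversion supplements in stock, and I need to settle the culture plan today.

Using what we have would probably give me neurons, but few expressing TH. These glia should do roughly twelve times better in B27/Neurobasal with no CHIR99021, SMAD inhibitors or valproate. I will induce with 2 µg/mL doxycycline throughout and make that switch on day 3, retaining trophic support. The CHIR99021 can wait for fibroblast work, where it helps, alongside a different, N2-containing base. Since this advice has had little independent testing, I will split my first thaw between the two recipes and compare TH counts after two weeks.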